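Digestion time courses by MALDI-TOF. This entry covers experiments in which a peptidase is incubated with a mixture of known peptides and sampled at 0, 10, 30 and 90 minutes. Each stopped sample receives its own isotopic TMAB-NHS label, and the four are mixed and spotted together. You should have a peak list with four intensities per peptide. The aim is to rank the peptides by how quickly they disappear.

Each time point's signal reflects both digestion and exposure to a separately prepared reagent, whose impurities can iodinate Tyr and His or cyanylate Cys.

1. Look for satellites at +125.897 and +251.793 Da (Tyr, His) and +24.995 Da (Cys), because these reveal labeling losses.
2. Exclude all peptides containing these residues, even without visible satellites, because side products can escape detection.
3. Discard their unmodified peaks too, because uneven depletion of those peaks distorts decay curves. Normalization cannot repair residue-specific losses.
4. Rank only the remainder, reporting excluded peptides as untested.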